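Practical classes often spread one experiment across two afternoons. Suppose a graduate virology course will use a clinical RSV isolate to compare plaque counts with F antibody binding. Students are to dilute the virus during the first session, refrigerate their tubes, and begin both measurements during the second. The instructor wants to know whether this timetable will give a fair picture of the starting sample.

Many clinical isolates lose infectivity under refrigeration. In a cold-sensitive isolate in suspension, a day at 4 °C removes essentially all infectivity and over half of the prefusion F signal. Total F remains unchanged, so antibodies that bind both conformations conceal the damage. When such an isolate must wait a day, hold it at 20 °C, which largely preserves infectivity and partly preserves prefusion F.

Because this class needs both readings near their starting values, move thawing and dilution to the second afternoon, immediately before the assays.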